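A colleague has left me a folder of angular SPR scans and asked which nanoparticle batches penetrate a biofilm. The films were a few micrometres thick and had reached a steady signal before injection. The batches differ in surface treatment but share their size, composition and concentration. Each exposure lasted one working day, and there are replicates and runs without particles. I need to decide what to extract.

The duration matters most to me. For about eight hours, the resonance angle can slide downward whether particles get in or not, because loosening in the bottom few hundred nanometres can outweigh the material they add. That could cover my entire recording.

I'll follow the height of the dip's floor, R, since scattering and absorption near the gold raise it earlier. I'll fit each minimum locally, leave the intensity scale alone, and take ΔR = R(t) − R(injection). After subtracting the particle-free change, I'll put batches with large, prompt, lasting rises first, provided they stand clear of replicate scatter.

I won't build anything around the waveguide feature, which may start faint and be gone partway through exposure.

I must also ask what these particles are. The method rests on limited work with fairly large ceria-core silica, and small or plain silica could arrive without visibly changing R. Conversely, a rearranged film could raise R without their arrival. I'll ask for confocal stacks, plus a 24–48 hour run to look for a late angle rise.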